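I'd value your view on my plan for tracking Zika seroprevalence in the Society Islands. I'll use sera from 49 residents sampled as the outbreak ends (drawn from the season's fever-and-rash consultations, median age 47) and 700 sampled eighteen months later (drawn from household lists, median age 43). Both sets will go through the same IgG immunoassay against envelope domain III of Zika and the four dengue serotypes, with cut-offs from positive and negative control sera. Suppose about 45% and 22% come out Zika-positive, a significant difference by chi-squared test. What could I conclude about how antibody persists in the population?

Consider how each person reaches your freezer. Someone in the first group developed fever and rash during a Zika outbreak and sought care, quite often because of Zika itself. Someone in the second merely appeared on a household list. Similar ages and an identical assay don't remove that difference. If population prevalence stayed at 22%, you would get 45% if only about 30% of the clinic group attended because of Zika and the rest resembled the community. That is entirely plausible, and chi-squared cannot distinguish it from a decline.

Within an infected person, IgG rises over weeks, peaks and then settles as short-lived plasma cells die. Domain III reactivity could therefore fall below your cut-off by eighteen months, while someone bled very early might not yet be positive. Waning is possible, but you haven't followed anyone through it.

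You couldn't conclude anything firm about persistence, because selection alone could produce the whole gap. Report 45% (roughly 31–59%) among symptomatic patients and 22% in the later community sample, without calling it a decline. To measure waning, re-bleed the original 49, especially the 22 or so positives, and run paired sera together, ideally with neutralisation tests. A population trend needs a representative baseline from the outbreak's end.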